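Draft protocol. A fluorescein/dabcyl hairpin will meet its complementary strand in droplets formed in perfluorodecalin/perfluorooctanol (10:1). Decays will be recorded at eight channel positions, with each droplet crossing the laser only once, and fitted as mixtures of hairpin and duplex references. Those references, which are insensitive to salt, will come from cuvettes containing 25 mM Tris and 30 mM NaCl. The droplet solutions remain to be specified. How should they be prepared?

Comments. Cumulative bleaching along the channel is the obvious worry, but no droplet is illuminated twice.

More important is that standards from one kind of container will be used to interpret signals from another. When the new container surrounds a small sample with a large surface, conditions that made no difference before can begin to shape the signal.

Here the surface is the water–oil boundary, and it is probably why low salt alters this hairpin's decay in droplets while leaving it alone in cuvettes. With 30 mM NaCl, the fit could count that alteration as a change in duplex fraction and return a wrong annealing rate. The direction would have to be measured. More salt restores agreement, so write the section as follows.

1. Prepare 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2, and use it in every aqueous inlet.
2. Record hairpin and duplex in this buffer in both formats. Expect agreement within about 0.03 in amplitude fractions, 10–20% in hairpin lifetimes and 3% in duplex lifetime.
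3. If they differ by more, titrate salt upward in both.
4. Confirm that equilibrated samples give the same decay at all eight positions before timing the reaction.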